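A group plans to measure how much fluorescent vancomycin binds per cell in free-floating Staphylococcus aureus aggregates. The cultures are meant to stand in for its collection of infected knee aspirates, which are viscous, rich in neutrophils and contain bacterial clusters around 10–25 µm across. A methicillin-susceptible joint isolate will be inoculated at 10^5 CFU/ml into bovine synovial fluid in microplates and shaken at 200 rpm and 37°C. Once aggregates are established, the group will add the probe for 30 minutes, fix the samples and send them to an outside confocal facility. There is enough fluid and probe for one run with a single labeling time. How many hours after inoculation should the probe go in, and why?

The aspirates set the target, which is clusters about 10–25 µm across. Size matters because vancomycin binds cell walls as it diffuses inward, so in a much larger clump, a 30 minute exposure could report access more than binding capacity. Confocal signal also fades with depth.

Synovial fluid can clump dense suspensions of S. aureus quickly, through fibrinogen and other bridging molecules. At 10^5 CFU/ml, however, cells start roughly 200 µm apart in a viscous liquid. After an hour or two, I would expect mostly single cells and tiny groups, even with shaking.

The customary overnight incubation has the opposite problem. In a knee, neutrophils help restrain growth, whereas these wells have no comparable restraint, and orbital shaking keeps bringing clusters together. By 24 hours, much of the population could sit in a few masses hundreds of micrometers wide. The patients' infections may be days old, but matching their age would not match their geometry.

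Between those extremes, a cluster of the desired size holds perhaps a hundred to a few thousand cells. Allowing an hour or two of lag, then doubling every 45 to 60 minutes, each founder yields roughly 15 to 100 descendants by six hours. If those stay together and several groups merge, they reach the target range, though results differ between laboratories on how large aggregates are by this time. Merging should accelerate as density rises, so waiting several more hours risks overshooting.

Bovine proteins should support clumping well enough, and methicillin susceptibility has little bearing on timing. Nutrient exhaustion and quorum-driven dispersal are unlikely to dominate so early.

I would add the probe six hours after inoculation. As the one precaution, have the facility record each aggregate's diameter, so binding per cell is reported for those within 10–25 µm. I am fairly confident this will represent the aspirates better than an overnight culture, though only moderately sure of the exact hour, since this isolate's growth rate is assumed.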